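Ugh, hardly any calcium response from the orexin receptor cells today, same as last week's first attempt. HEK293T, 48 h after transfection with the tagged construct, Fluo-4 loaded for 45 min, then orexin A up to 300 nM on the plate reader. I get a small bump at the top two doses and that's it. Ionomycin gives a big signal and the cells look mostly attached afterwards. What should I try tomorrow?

My first suspect is too little functional receptor at the surface, through poor transfection or the tag. Ionomycin shows that the dye and reader work, but bypasses the receptor and Gq.

Tomorrow, run fresh orexin A up to 1 µM alongside buffer alone and 100 µM carbachol, which activates endogenous Gq-coupled receptors. Include untransfected cells if available.

- If carbachol works but orexin doesn't, check expression using the tag, staining unpermeabilised cells if it is extracellular. Few positive cells means optimising transfection, while mostly intracellular signal suggests a trafficking problem. Set up untagged receptor alongside and compare full curves, since on some receptors a bulky C-terminal tag can weaken G protein coupling despite good expression. If untagged is clearly more potent at similar expression, shrink or move the tag and retest.
- If fresh orexin rescues the response, the old peptide was degraded or lost to plastic. Use low-binding tubes, 0.1% BSA and single-use aliquots. You'd normally expect an EC50 in the low to tens of nanomolar.
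- If carbachol is weak too, check timing. The peak can pass within 30 seconds, whereas ionomycin's signal persists. Inject in the reader and read every second or two for two minutes, in HBSS with calcium and 20 mM HEPES.

If the bump also appears with buffer or in untransfected cells, it's probably an addition artefact, so slow the injection. Should the untagged receptor fail as well, sequence the plasmids and try an IP1 accumulation assay, which doesn't depend on catching a transient.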